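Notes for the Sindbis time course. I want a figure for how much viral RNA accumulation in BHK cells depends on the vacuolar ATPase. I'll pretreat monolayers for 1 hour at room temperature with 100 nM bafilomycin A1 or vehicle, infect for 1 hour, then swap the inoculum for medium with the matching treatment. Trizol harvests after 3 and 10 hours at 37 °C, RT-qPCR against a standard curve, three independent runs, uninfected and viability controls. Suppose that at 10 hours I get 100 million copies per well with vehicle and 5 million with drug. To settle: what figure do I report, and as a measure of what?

The arithmetic gives me 5 million over 100 million, so 5% remains, and I need to decide how far I can trust that remainder.

Could the bafilomycin be too weak or wear off? It inhibits the vacuolar ATPase at low nanomolar concentrations, so 100 nM is a generous dose. It enters cells readily, binds tightly and is supplied again when I replace the inoculum. Room temperature might slow its action, but I allow a full hour, and I would keep it in the inoculum too. Substantial escape seems unlikely. Even if escape explained every remaining copy, the dependence would only move from 95% towards 100%.

Leftover inoculum also counts in RT-qPCR, including virions stuck on cells or stranded in endosomes. That could be much of the treated signal, but it has the same narrow room to alter the percentage. It matters more for the fold change, and my 3-hour samples will help show whether RNA actually rises under drug. I wouldn't call the remainder ATPase-independent replication on the strength of the 10-hour value.

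Could I simply have fewer healthy cells? Explaining a twentyfold drop that way would take severe toxicity, which is unlikely over about half a day at this dose and which my viability controls should reveal.

With viability comparable, I'd report that continuous 100 nM bafilomycin A1 reduced viral RNA per well at 10 hours by 95%, or twentyfold (1.3 log10), with the interval from my three runs. That is a reasonable pharmacological measure of how much overall viral RNA accumulation depends on the vacuolar ATPase under these conditions. Because the drug is present throughout, the figure combines effects on entry, later steps and any secondary spread, so I wouldn't assign it to one stage.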